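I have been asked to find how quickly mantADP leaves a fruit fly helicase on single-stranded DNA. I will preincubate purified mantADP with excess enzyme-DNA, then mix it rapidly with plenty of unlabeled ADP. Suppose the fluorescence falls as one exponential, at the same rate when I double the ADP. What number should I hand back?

I should fit F(t) = F∞ + A exp(−kt) and take k as the dissociation rate constant. Its indifference to extra ADP tells me that rebinding is suppressed. A lone phase would need more thought if I were following labeled ATP through cleavage, where one analog can miss a step that another reveals. But I am starting with diphosphate, so nothing is cleaved, and release is the very signal I want. I will average replicate fits and report k as koff for mantADP from this complex.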